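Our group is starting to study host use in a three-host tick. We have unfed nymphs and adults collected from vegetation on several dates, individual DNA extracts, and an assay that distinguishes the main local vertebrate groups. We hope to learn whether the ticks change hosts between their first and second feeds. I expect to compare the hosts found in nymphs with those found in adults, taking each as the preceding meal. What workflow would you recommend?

Build the workflow around the fact that an adult can reveal its first host, its second, both or neither. DNA from the larval feed can persist through two molts, and in *Ixodes ricinus* it can be about as detectable overall as the later meal. Finding only one host does not make that host the recent one. Treating it that way mixes larval hosts into your nymphal estimate and can hide a real switch.

**At the bench.** Run three assays per extract, with negative controls, because template is scarce. Accept two hosts in an adult when the controls are clean and cross-hybridization is ruled out. A third host in an adult, or a second in a nymph, calls for investigation of contamination or interrupted feeding.

**In the tables.** Read detections in nymphs as larval meals. Enter those in adults as "larval or nymphal meal, stage unresolved," whatever their strength or the tick's supposed preferences. Within each stage, count a host once per tick and divide its count by all host detections to get its share of detected meals. Apply no weighting for DNA content of blood. Inspect shares and detection rates by date, since unequal fading after the molt can resemble changed feeding.

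**Before claiming a switch.** Let L be a host's share in questing nymphs, A its share in adults, and f the fraction of adult detections left from larval meals. Provided cohorts and detectability are comparable, its nymphal share is roughly (A − fL)/(1 − f). Recalculate across a broad span of f, omitting values that yield negative shares. Trust a conclusion only if it holds across that span, and seek direct support from nymphs feeding on animals.

Support for carryover is limited, and other laboratories' findings are mixed. Check your own system by feeding larvae and nymphs on different blood and assaying the adults at several ages.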